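When does "no effect" mean only "no effect here"?

A mould deprived of the regulator LaeA keeps producing some chemicals on rich medium, perhaps by switching them on another way. Grow it on leaner medium and it loses them, revealing a requirement that plenty had concealed.

A peptide that loosens a sodium channel's anchorage seems useless in resting sensory neurons. After sensitization it cuts their conductance, probably because newly delivered channels rely on anchoring. Both tests fail by omitting the condition that lets the difference appear.

Exercise.

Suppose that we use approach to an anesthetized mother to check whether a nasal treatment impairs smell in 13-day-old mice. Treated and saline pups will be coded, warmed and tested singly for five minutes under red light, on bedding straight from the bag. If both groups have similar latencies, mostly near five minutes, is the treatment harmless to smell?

Solution.

That conclusion would rest on a single simplified condition. Smell corresponds to the regulator or anchor, and the new bedding to the rich medium or resting cell. A good nose confers no advantage on a pup that never sets off, so damage would be underestimated. Here, however, the remedy is added familiarity, with no extra challenge.

Most pups of this age may freeze on an entirely clean floor, probably because it is unfamiliar, despite their mother's odor. Repeat with 30 cc of soiled bedding from the litter's cage stirred into 100 cc of clean corncob. Distribute it uniformly so that no patch competes with her. Require most saline pups to arrive, and record immobility separately, since poor smell could also make the floor seem strange.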